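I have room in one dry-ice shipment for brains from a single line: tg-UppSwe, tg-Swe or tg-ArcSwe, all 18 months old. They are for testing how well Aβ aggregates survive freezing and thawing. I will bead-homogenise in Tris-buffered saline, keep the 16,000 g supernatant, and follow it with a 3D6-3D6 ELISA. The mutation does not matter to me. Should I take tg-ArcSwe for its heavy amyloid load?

Take tg-UppSwe. Although it holds much less total Aβ than the other two at this age, it gives the strongest 3D6-3D6 signal after your spin. After 100,000 g it gives the weakest, for reasons still unsettled, so always choose by signal in the fraction and assay you will use. Changing the age, homogenisation or antibodies would call for a direct comparison of the candidates. As a precaution, mix while aliquoting and skip any clearing spin after thawing. With your protocol as written, fill the box with tg-UppSwe.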